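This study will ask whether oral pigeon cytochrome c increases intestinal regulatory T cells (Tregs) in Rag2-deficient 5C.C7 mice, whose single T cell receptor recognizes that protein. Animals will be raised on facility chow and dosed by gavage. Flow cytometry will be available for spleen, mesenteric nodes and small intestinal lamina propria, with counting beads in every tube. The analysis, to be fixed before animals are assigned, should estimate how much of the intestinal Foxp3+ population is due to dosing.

**Primary comparison.** Lamina propria from dosed mice will be compared with lamina propria from age-matched mice receiving vehicle and the same chow. Neither spleen nor mesenteric nodes will supply the intestinal baseline.

**Rationale.** In another single-receptor line, Rag2-deficient DO11.10, chow-fed animals that have never received their antigen can have a higher Foxp3+ percentage among gut CD4+ T cells than wild-type mice. This occurs although Tregs are absent from the thymus and scarce in the spleen. Assuming a starting value of zero would count any such cells as a treatment effect. Findings vary between laboratories, and extension to other receptors is not established, so the 5C.C7 background will be measured directly.

**Step 1.** In every sample, we will gate live CD4+ cells carrying the transgenic receptor and calculate the percentage expressing Foxp3. Each mouse will contribute one value per tissue.

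**Step 2.** Before dosing begins, we will compare lamina propria with spleen in untreated members of our colony on their usual diet. A clear excess in the intestine will be reported as background that splenic sampling misses.

**Step 3.** We will calculate the treatment effect as the mean lamina propria percentage in dosed mice minus the corresponding mean in vehicle mice. Both means will be shown, together with the difference in percentage points and its confidence interval.

**Step 4.** We will use the counting beads to report recovered Foxp3+ cell numbers, because a large fraction of a sparse population can amount to few cells.

**Interpretation.** A positive difference will be described as increased Treg frequency. Any claim of new conversion will rest on a separate experiment, such as feeding antigen to congenically marked wild-type recipients of sorted naive Foxp3-negative cells. For the present study, only the increase over vehicle-treated intestine will be attributed to cytochrome c.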